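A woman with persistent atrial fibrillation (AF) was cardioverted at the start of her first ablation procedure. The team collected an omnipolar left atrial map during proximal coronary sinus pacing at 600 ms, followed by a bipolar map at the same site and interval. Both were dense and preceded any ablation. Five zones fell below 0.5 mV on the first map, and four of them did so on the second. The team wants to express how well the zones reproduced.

Start with what sets an electrogram's amplitude: the tissue, its activation rate, the wavefront's direction and the recording technique. For the same tissue mapped twice, we can write approximately:

Voltage difference = rate effect + direction effect + recording effect + noise.

The rate term matters when a map made in AF is checked against slow pacing. Some tissue loses voltage only at short cycle lengths, so a reproducible zone can vanish, and an additional map at 250 ms is needed to recover it.

Here, both maps were acquired at 600 ms, so the rate term is zero. The shared pacing site also keeps the wavefront essentially unchanged. What remains is recording technique and noise, which are what the team wants to assess. Direct comparison is therefore appropriate.

Pair points within 3 mm along the surface, apply the 0.5 mV cutoff to both maps, and divide matched zones by original zones. This gives 4/5, or 80%. Report the fifth as not reproduced, and inspect its electrode contact, coverage and closeness to the cutoff.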